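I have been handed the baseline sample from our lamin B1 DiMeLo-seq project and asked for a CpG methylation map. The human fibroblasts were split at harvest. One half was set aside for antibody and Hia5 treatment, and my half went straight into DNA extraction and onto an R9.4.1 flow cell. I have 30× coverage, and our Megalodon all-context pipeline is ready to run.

I will run Megalodon as usual. Its all-context model becomes unreliable for CpGs when the same molecules carry added 6mA, which shifts the nearby current. For the Hia5-treated half, that would send me to Nanopolish or nanoHiMe. My DNA, however, was extracted without ever meeting the enzyme, and human DNA has essentially no 6mA of its own. The model performs well on such reads. I can call CpGs with the existing pipeline, calculate the methylated fraction at each site and hand over the map.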